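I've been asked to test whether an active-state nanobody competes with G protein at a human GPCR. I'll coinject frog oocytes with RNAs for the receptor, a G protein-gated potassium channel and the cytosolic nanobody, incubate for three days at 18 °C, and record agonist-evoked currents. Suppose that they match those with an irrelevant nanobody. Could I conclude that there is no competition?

The binder gets three days with its target during synthesis and export. Given that opportunity, a stabilizer might change the number of functioning molecules, and a total cannot separate number from activity. Twice the surface receptor, each signaling half as well, would leave my current about the same. I'd then wrongly dismiss a real competitor.

I don't know that oocytes behave this way. In yeast, though, pocket-binding nanobodies can multiply agonist-driven output by two to more than ten with no basal increase, apparently by chaperoning, while other pairs inhibit. Competition alone doesn't fix the outcome.

So I'll measure surface receptor through an extracellular tag with each nanobody, using RNA doses that keep currents below saturation. Equal current from more receptor would suggest competition. I'll also inject purified nanobody shortly before recording, which should reveal inhibition with little time for delivery to change.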